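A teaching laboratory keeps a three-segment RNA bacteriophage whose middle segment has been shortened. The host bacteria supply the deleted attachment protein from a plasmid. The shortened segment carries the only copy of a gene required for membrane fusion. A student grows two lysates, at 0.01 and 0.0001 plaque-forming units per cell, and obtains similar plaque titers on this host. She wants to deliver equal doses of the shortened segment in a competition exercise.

**1. How are doses usually matched, and what is the flaw in that approach?**

They are matched by plaque titer, which counts anything able to grow on the assay host. If that host supplies everything a segment once contributed, particles without the segment may form plaques too. These can accumulate at very low multiplicity, when cells seldom receive a second particle to restore what is missing. The titer then overstates the dose of that segment.

**2. Could that have happened in her 0.0001 lysate?**

No. The plasmid replaces the attachment protein only, and the fusion protein must still come from the shortened segment. A particle lacking that segment cannot found a spreading infection. Every plaque therefore represents delivery of the segment, whichever multiplicity produced the lysate.

**3. What should she do?**

She should match by titer as usual. She plates replicate dilutions on the plasmid-bearing host and divides each plaque count by the volume plated and the dilution fraction. The volume of lysate to add is the desired number of plaque-forming units divided by that titer.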